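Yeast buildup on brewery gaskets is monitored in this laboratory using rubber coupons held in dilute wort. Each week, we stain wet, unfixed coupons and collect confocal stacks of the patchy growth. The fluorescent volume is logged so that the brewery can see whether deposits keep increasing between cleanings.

1. Examine the biggest patches in XZ and YZ every week. Even sparse growth may stain only superficially, and projections can hide this.
2. Record volumes with dark centers as lower bounds, because unstained cells go uncounted, although some cavities may be real.
3. Detach, disperse and count yeast from an unimaged half of each coupon, since imaging replicates share any staining bias. Cells per area equals concentration × suspension volume ÷ sampled area.
4. Follow the counts if they rise while hollow patches give a steady volume, because the images are probably missing growth.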